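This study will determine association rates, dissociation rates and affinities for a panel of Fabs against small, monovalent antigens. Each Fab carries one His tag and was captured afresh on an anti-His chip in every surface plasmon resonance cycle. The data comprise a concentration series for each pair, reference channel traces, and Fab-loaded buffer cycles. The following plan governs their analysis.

The choice of fit will depend on curve shape, because antigen binding can appear to release Fab attached in this way. Blanks correct only the loss that occurs without antigen. With a 2 kDa antigen, an extra 1% loss of a 50 kDa Fab removes about a quarter of the maximum signal. A global fit would then tend to overstate kd and misjudge ka.

1. We will subtract the reference and blanks, exclude binding to the reference, and inspect for downturns or negative tails that grow with concentration. Series with neither will receive an ordinary global 1:1 fit. The rest will have their phases fitted separately.
2. We will retain association only up to its plateau, before any decline, and fit R = Req × (1 − exp(−kobs × t)).
3. We will obtain ka from kobs = ka × C + intercept, where C is molar concentration.
4. We will fit dissociation to R = A × exp(−kd × t) + offset, with time starting when injection ends. The offset may be negative, since departed Fab lowers the baseline.
5. We will calculate KD = kd/ka. Where rates are too fast to resolve, we will fit the plateaus preceding any downturn to Req = Rmax × C/(KD + C) and report KD alone.
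6. We will confirm that kobs is linear in C, that the intercept is compatible with kd, and that kd does not climb with concentration. We will also refit with shifted windows and without the highest concentration.

The release mechanism is unproven, the procedure lacks independent validation, and a constant offset only approximates ongoing loss. Unstable estimates or curved residuals will therefore prompt a repeat using biotin capture.

The report will list all exclusions, the antibody format and the capture method. Because format and capture can change affinity severalfold, selected antibodies will be measured in their intended assay format.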